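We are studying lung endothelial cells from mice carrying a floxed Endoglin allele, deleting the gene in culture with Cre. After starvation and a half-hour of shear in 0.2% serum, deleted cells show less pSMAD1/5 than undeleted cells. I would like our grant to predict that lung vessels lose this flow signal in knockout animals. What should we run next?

First repeat the comparison in cells kept continuously in 20% serum. Mouse blood supplies plentiful BMP9/10, whereas your medium may create the dependence by rationing them. Include static, low-shear and high-shear cultures, sample at 30 minutes and 24 hours, and compare genotypes within each.

In well-fed HUVECs, losing Endoglin spares the immediate response and heightens the adapted one, so your prediction could point the wrong way. That may not transfer to mouse lung, which is why you should test it. Predict signal loss only if it persists with plentiful ligand.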